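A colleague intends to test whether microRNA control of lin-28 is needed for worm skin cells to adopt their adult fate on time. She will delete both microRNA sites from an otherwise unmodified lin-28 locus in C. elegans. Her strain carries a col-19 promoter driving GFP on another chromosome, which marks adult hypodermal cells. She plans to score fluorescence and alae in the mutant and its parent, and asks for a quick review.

Score the mutant beside its parent, blind and at matched stage and temperature, as she proposes. Fluorescent strains need extra care when the fluorophore is fused to the protein being derepressed: GFP on the LIN-28 C-terminus hides the delay caused by this deletion, so that design needs an untagged counterpart. Here GFP comes from a separate fate reporter, and LIN-28 is already untagged. There is no LIN-28 fusion to conceal anything, and both strains share the reporter. One background is sufficient, and she should proceed.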